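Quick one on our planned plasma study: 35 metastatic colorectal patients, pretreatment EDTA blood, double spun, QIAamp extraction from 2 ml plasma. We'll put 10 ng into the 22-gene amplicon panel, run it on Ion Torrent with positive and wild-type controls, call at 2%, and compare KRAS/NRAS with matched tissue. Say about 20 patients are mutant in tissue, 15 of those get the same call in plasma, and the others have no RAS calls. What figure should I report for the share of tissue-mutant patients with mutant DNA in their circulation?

Ten nanograms is roughly 3,000 genome copies, and a 2% cutoff only calls samples with about 60 or more mutant copies among them. Tumour DNA often falls below that fraction even in metastatic colorectal cancer, so your five negatives could easily have mutant DNA circulating.

Report 15/20, or 75% (95% CI roughly 51–91%), as the share with the tissue mutation detected in plasma at a 2% threshold. The share with any circulating mutant DNA is at least that in this group and probably higher, but this assay can't give it. To get closer, run droplet digital PCR for the known mutations on those five, with as much DNA as possible.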